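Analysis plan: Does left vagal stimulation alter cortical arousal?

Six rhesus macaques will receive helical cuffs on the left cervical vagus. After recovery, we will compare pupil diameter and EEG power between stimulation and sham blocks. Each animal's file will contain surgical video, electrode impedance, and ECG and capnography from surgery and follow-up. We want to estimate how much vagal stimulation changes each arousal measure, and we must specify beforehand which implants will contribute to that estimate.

Eligibility will depend chiefly on what each cuff encloses. The rhesus sympathetic trunk usually accompanies the vagus and may be fused with it. Because it also supplies the pupil dilator, an enclosed trunk could imitate arousal. Impedance cannot reveal this error.

1. We will document separation on video. The surgeon will track the trunk under magnification along approximately 3 cm of vagus, treating an unseen trunk as suspected fusion. Where the nerves merge, their shared covering will be opened and the fascicles spared. Both contacts and the anchor must exclude the trunk.
2. We will test before closure, under propofol with spontaneous respiration. Biphasic trains (30 Hz, 100 µs per phase) will last 30 seconds, flanked by at least 30 seconds of rest, because respiratory slowing lags by about 15 seconds. Currents will ascend from 0.2 mA with repeats.
3. We will express respiratory and heart rates as 100 × (rate − baseline) / baseline. Engagement requires a reproducible respiratory decrease greater than 20%, anticipated around 1 mA. Bradycardia is not required, since the expected decrease is only a few percent.
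4. We will treat tachycardia as possible sympathetic capture, prompting inspection, reseating, and retesting. This sign has limited support, so responses before and after each revision will be reported.
5. We will confirm function awake from about two weeks, looking for reduced expired carbon dioxide on nasal capnography with 10-second trains at roughly 0.5–1 mA. Discomfort will end testing.
6. We will calculate stimulation minus sham differences within each qualifying animal, then report their mean and confidence interval with the animal as the unit. Implants with unresolved anatomy, persistent tachycardia, or no respiratory response will be reported separately.

Conclusions will refer to vagal stimulation with the trunk excluded. Sympathetic fibers can run inside the vagus itself, so these checks cannot establish a purely vagal effect.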